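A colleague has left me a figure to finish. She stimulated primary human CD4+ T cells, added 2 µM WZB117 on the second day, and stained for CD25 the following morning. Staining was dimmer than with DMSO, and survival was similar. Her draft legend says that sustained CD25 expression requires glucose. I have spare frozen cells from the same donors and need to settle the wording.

I can't keep that legend yet. Full glycolytic blockade needs nearly 100 µM here, but oxygen consumption starts falling at 1 µM, so her gentle dose might be hitting respiration. Published experience varies, which means measuring it myself.

I'll compare vehicle with doses spanning 1–100 µM, recording oxygen use on glutamine before glucose goes in and acidification afterward. Unless some dose largely stops glycolysis with respiration and survival unchanged, which seems unlikely, I'll write that the drug inhibits both pathways and retest CD25 using galactose substitution.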